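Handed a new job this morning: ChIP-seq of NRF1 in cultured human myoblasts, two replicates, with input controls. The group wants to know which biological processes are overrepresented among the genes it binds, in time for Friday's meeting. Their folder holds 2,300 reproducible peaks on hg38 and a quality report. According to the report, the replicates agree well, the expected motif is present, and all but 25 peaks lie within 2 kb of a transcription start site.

First I need to decide how peaks become genes. Taking the nearest gene causes trouble when many peaks lie more than 5 kb from a start site, because enhancers can reach past their neighbors. With data like that, I would use enhancer-gene links from ChIA-PET contacts and CAGE or DNase correlations, leave the enhancers at their original widths, and give every unlinked peak to its nearest gene so that no signal was thrown away.

But about 99% of these peaks are at promoters. Even with a link map, I would assign those to the nearest gene. At most 25 assignments could change, which hardly justifies building one. The ordinary approach is right for this set.

So I will assign each peak to the closest start site, using an hg38 annotation and keeping the 25 stragglers. Then I will test GO biological processes with Poly-Enrich, which adjusts for how much sequence is assigned to each gene. For Friday, I will bring the terms with FDR below 0.05 and the bound genes behind each.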